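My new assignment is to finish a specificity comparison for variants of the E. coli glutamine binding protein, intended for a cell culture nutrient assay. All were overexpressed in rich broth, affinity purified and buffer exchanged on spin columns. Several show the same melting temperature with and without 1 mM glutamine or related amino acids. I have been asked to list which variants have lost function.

Each shift is a difference from a supposedly empty protein, but my references grew up surrounded by glutamine and may still contain it. Good binders could look dead. Although theory says added excess should still register, a missing shift can become about 10 °C after stripping. Before listing failures, I'll dialyse every variant through four buffer replacements with vigorous agitation to overcome rebinding, then repeat the same amino acids. Support comes from only a few proteins, so I'll also check whether my baseline melting temperatures fall, as ligand loss would predict.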